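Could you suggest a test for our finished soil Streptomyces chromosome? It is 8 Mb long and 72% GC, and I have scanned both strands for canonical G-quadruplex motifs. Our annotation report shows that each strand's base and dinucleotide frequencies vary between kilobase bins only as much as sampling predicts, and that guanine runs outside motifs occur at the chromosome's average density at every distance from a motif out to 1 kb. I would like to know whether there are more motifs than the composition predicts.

A standard whole-chromosome dinucleotide shuffle will serve. That test misleads when motifs sit in G-rich patches, as they often do in low-GC genomes. Shuffling spreads those guanines out and sets the expectation too low, so composition must then be preserved within 1-kb windows. Your report shows even composition and ordinary flanks, which leaves no patches for the shuffle to erase.

1. Generate 1,000 randomized chromosomes with the original dinucleotide counts.
2. Scan both strands of each, using the pattern and overlap rules you used on the real sequence.
3. Calculate p = (1 + shuffles with at least the observed count)/1,001.
4. Report the observed count, the shuffled mean and log2((observed + 0.5)/(shuffled mean + 0.5)).
5. If there is an excess, see whether it holds when each recurring motif sequence is counted once.

A significant result can be read as more predicted motifs than composition explains. Whether they fold in cells or are maintained by selection would take separate evidence.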